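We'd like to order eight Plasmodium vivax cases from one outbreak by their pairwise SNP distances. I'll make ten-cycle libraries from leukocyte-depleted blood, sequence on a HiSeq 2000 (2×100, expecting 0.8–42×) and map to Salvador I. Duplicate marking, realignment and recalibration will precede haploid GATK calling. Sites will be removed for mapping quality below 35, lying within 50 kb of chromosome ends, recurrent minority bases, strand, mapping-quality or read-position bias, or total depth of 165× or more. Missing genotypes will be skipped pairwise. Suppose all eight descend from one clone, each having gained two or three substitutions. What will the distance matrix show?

The matrix will most likely be dominated by false differences and will not order your cases. True distances are only four to six SNPs per pair.

Could your filters bring errors below that level? Across roughly 20 million retained bases, even one false call per 100,000 bases gives about 200 differences. You would need an error rate well below one in several million. At 0.8×, most covered sites have a single read, so a sequencing error can become a haploid genotype, and bias tests have little power. Trimming chromosome ends and capping depth removes many troublesome repeats, but some mismapping among internal gene families will survive.

The shallow samples will also miss real mutations, since about 45% of sites go unread at 0.8×. Skipping missing genotypes then compares each pair over different sites, so distances will largely reflect coverage and data quality.

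You could still recognise the eight as near-clonal against unrelated isolates. For finer resolution, sequence all to roughly 30× or more, use a shared callable core and confirm each candidate independently. Even then, only shared mutations reveal branching order, so you will need case dates too.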